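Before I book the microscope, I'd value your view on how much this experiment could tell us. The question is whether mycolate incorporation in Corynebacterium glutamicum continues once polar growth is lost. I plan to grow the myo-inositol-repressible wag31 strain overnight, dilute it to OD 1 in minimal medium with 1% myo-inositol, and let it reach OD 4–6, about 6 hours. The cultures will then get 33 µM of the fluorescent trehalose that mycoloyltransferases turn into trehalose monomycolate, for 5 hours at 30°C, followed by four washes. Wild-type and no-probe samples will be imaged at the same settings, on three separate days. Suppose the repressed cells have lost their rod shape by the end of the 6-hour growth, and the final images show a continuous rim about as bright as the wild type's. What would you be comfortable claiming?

The signal begins as soluble fluorescent trehalose. Mycoloyltransferases attach a mycolate to it, anchoring it in the envelope, and four washes remove most unreacted probe. Retention of enough free probe to mimic a full wild-type rim is unlikely for such a soluble sugar.

Could the rim represent incorporation from before Wag31 ran out? The probe arrives only after rod shape has been lost, and myo-inositol maintains repression, so every fluorescent lipid is made afterwards. Older mycolates are invisible unless an enzyme transfers them during labelling. Some donor chains may be old, but that still requires ongoing transfer, and residual polar growth is unlikely to supply wild-type brightness in rounded cells.

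Once formed, the labelled lipid can spread laterally or be processed further over five hours. The rim therefore shows accumulated product, and cannot locate the insertion sites or give an exact rate.

It would be reasonable to claim that mycoloyltransferase-mediated incorporation into the envelope continues after Wag31 depletion and loss of rod shape, reaching roughly wild-type labelling over five hours. The experiment is worth the microscope time. Claims of an unchanged rate of new mycolic acid synthesis, or an intact permeability barrier, would need separate measurements.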